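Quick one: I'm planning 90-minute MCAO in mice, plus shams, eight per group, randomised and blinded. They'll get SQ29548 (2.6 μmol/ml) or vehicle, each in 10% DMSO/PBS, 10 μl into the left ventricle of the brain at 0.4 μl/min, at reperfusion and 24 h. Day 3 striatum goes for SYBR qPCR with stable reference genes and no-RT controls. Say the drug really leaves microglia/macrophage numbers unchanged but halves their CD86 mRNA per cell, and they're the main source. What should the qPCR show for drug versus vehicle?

If this experiment gave you the wrong ratio despite clean controls, I'd look first at what went into the tube. Stable reference genes and no-RT controls cannot tell you whether each piece of striatum contained the same proportion of microglia and macrophages. A drug that reduced their recruitment would lower bulk CD86 without changing expression per cell. But you've stipulated unchanged numbers, so hiding a twofold effect would require systematically sampling about twice as many of these cells per unit of RNA in the drug group. With consistent, blinded dissection of the ipsilateral striatum, that is unlikely. Differences in lesion size should mostly add scatter.

The other thing your comparison cannot see is the vehicle's own action. Each injection delivers 1 μl of DMSO in a volume that is substantial for mouse ventricles, and it could alter inflammation. However, both groups receive the same solvent, volume, rate and timing, so a shared effect divides out. To erase the difference, DMSO would have to suppress CD86 almost to the assay's floor or block the drug's action. The first is implausible in day 3 striatum after 90 minutes of occlusion, and the second is excluded by your premise that the drug halves expression. Your result will simply describe the drug's effect on that vehicle background.

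You should therefore see CD86 at about 0.5 times the vehicle level in the MCAO animals. With near-perfect amplification efficiency, that means a normalised Ct about one cycle later, or a ΔΔCt of roughly +1. Any unaffected minor source will soften the fall slightly: if microglia and macrophages supply 80 to 90% of the transcript, expect about 0.55 to 0.60. The qPCR alone would not distinguish fewer cells from less mRNA per cell, but under your assumptions it should report the halving faithfully.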